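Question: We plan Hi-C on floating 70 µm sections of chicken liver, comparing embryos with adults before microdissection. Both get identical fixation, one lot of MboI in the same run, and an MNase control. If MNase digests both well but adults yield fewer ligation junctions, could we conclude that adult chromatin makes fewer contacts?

Best answer: Most people would suspect an enzyme batch effect, but your shared lot and run take care of that.

I'd look at how far your reagent must travel through two materials that may differ in density. The less permeable sample tends to show less of whatever is being measured. In magnetic resonance work, fungal walls soaked in a signal-boosting radical can show no boost until ground with it, probably because it can't otherwise get close.

If adult tissue similarly keeps MboI out, you would get fewer cut ends and fewer junctions, even with identical folding. So no, that conclusion wouldn't follow.

Mouse liver needs sections of about 10 µm for good MboI digestion, although MNase copes with thicker ones, perhaps because it is smaller. I can only suspect the same of chicken, so compare MboI digests at 10, 30 and 70 µm for both ages. Don't let fragility deter you: mouse sections fixed in 1% paraformaldehyde for 4 h at 17°C tolerate 1.2% SDS at 65°C for an hour. Start there, and aim to make your libraries at 8–10 µm.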